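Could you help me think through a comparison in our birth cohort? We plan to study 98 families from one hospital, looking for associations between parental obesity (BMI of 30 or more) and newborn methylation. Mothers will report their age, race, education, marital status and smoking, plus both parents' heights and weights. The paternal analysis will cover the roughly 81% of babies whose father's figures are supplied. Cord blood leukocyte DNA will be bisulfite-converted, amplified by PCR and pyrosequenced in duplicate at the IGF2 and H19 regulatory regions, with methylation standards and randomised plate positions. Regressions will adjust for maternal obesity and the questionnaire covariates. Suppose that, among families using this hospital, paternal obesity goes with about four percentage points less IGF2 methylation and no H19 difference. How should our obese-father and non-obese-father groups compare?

Let's put the numbers up first. Of 98 families, about 79 enter the paternal analysis. If roughly a quarter of fathers are obese, we are comparing about 20 babies with 59. Assuming a between-baby standard deviation of roughly five or six points, the difference has a standard error near 1.5 points.

Now we ask how well those fathers are classified, since mothers supply their measurements. Reported weights tend to run low and heights high, so some obese men will land in the non-obese group. If five of our 59 were misplaced and each carried the full effect, that group's mean would fall by only about a third of a point. We would need extensive mixing to erase four points, whereas these errors mostly move men near the cutoff.

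Next we consider the missing 19%. Those families may well differ in marital status, education or race, but we adjust for these. To mislead us seriously, inclusion would have to depend on methylation differently in the two paternal groups, beyond those covariates. Even if the association were entirely absent among the missing families, an overall four-point difference would become only about five among those included. Nothing here suggests selection that strong.

Finally, cord leukocytes are a mixture of cell types. Methylation at these imprinted regions is fairly similar across blood lineages, so plausible differences in composition are unlikely to cancel the IGF2 contrast or create an appreciable one at H19.

We should therefore expect the obese-father group to average about four points lower at IGF2, perhaps slightly less through reporting error, with an H19 difference near zero. Individual values will overlap, and a rough 95% interval for IGF2 would run from one to seven points lower. Detection is more likely than not, though not assured, and the result would describe an association among families using this hospital.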